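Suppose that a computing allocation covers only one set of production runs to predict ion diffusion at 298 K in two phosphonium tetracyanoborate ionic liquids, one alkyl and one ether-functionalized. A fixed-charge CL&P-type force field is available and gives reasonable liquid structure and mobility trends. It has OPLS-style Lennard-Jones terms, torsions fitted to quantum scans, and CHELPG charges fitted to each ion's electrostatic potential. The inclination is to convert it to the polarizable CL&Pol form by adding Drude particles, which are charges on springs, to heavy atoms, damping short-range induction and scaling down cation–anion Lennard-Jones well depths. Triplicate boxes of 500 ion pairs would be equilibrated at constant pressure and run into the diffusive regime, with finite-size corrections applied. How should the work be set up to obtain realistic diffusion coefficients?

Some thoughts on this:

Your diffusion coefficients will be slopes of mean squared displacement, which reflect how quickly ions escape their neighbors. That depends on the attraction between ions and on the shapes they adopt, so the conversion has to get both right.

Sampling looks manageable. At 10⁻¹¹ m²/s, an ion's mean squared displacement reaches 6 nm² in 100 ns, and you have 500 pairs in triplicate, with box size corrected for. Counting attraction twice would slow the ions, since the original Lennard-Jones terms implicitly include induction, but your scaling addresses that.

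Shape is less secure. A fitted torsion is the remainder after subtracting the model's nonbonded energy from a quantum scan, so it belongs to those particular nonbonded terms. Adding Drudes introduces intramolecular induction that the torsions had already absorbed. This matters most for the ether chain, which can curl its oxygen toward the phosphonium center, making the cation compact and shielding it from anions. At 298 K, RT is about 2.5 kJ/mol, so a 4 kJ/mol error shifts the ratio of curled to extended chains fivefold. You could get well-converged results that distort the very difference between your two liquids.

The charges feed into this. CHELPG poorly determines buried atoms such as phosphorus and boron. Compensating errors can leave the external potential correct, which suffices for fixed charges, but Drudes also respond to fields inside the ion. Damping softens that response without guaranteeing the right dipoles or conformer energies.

Would matching the quantum potential again protect you? Tetracyanoborate's boron and four carbons all lie behind its nitrogens, so quite different charge sets could pass that test. You need to see how they behave in the polarizable liquid.

What happens there is a finding from simulation experiments and cannot be predicted from your description. With CHELPG charges, this anion tends to aggregate once Drudes are added, and both ions diffuse severalfold too slowly. Atomic dipole moment corrected Hirshfeld (ADCH) charges give realistic mobility. The evidence is narrow, and buried atoms remain only the suspected cause.

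I would give the anion symmetry-averaged ADCH charges totaling minus one before adding Drudes, and keep Lennard-Jones scaling confined to cation–anion pairs. Before production, run a small pilot, looking for increased anion–anion contacts relative to the fixed-charge liquid and comparing density and mobility with available measurements. Also repeat the ether torsion scan in the final model. I am reasonably confident in this choice for these two liquids at 298 K.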